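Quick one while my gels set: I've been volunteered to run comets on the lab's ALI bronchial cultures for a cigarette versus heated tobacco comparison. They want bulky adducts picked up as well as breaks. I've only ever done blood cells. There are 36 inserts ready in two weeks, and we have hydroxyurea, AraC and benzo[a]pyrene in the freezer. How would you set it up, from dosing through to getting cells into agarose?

I'd run air, two cigarette doses, two nicotine-matched heated tobacco doses and benzo[a]pyrene, each with and without HU/AraC, in triplicate. Extra damage with blockers, relative to each arm's own control, supports adduct excision.

- Practise on spare inserts first, titrating blockers and choosing doses that leave viability above 75%.
- Wash off mucus the day before, expose apically and allow 24 hours for activation. Use 25 µL of 30 µM benzo[a]pyrene per 0.33 cm² insert, matching DMSO throughout.
- Start with basal 0.25 mM HU and 2.5 µM AraC, since the usual 1 mM and 10 µM can damage ALI controls. Your cultures may differ, so check that controls stay around 20% tail DNA and benzo[a]pyrene still responds. If background stays high, try blocking for only the last 4 hours.
- Harvest six at a time with about 10 minutes of trypsin/EDTA, scraping only if needed. Quench in cold medium with serum and blockers, then strain.
- Embed in 0.7% low melting point agarose at 37°C and lyse promptly, including peroxide-treated cells as a break control.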